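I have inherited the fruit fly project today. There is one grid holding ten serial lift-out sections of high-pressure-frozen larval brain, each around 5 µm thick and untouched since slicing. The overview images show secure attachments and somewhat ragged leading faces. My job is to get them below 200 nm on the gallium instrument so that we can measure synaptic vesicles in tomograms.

My instinct is to polish softly and then coat. But where does that beam enter? It crosses unprotected tops, likely etching their texture into the faces, so I would still get porous platinum and curtains. I will therefore cap the tops first with about 20 seconds of organometallic platinum, polish down through the caps at 1 nA, and only then coat the faces for about 60 seconds. The evidence comes from plant roots, and other labs have had mixed success. I'll take one section to cryo-TEM and look for solid platinum and smooth tissue.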